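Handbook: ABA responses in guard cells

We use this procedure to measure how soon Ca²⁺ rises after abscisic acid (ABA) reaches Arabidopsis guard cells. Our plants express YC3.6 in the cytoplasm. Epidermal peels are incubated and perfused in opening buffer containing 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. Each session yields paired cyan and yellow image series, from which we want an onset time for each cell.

The 20 µM CaCl₂ in this buffer matters when imaging nuclei with NLS-R-GECO1, because it can drive fluctuations that pass for responses. Those recordings need a baseline without added calcium. Our line reports from the cytoplasm through YC3.6, for which full opening buffer is an established baseline, so use the recipe as written.

1. Incubate peels in the light for three hours, so that stomata start open.
2. Perfuse with the same buffer and image for five minutes to establish each cell's resting level and noise.
3. Switch to that buffer plus 20 µM ABA and follow the cells for 45 minutes. External calcium stays constant, so the switch adds no second stimulus.
4. Give separate peels vehicle alone, to reveal any activity unrelated to ABA.
5. Subtract background and divide yellow by cyan emission, since this ratio rises with Ca²⁺. Measure the time from ABA arrival to the first rise clearly above baseline variation.

Whether the sensor or the compartment explains the different requirements is unknown. If you change either, compare buffers with and without calcium first.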